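Transfer-deficient mutants of ATG2A are meant to test whether cells need this protein to move lipids between membranes. Some apparently also hold those membranes together poorly, although the evidence is slight. A failed rescue then overstates the case for transfer. Whenever two activities rely on the same parts, a supposedly selective mutation may remove both.

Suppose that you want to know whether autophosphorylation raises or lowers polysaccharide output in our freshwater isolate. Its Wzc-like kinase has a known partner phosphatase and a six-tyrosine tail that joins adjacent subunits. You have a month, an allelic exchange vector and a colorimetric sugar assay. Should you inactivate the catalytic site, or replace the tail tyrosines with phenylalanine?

The second option alters a part with two duties, inviting you to charge both losses to one. Accepting phosphate is the equivalent of transfer, and joining subunits is the equivalent of tethering. Low output could then be misread as a need for phosphorylation.

Here the error can even reverse the answer. Phenylalanine can behave like phosphotyrosine, probably because neither offers the free hydroxyl that binds the neighbour. Take the first option, which spares the tail.

1. Change the Walker A lysine to alanine, keeping the protein for its role in export.
2. Delete the phosphatase in both the parent and that mutant.
3. Blot for kinase and phosphotyrosine, confirming inactivation by comparing the two phosphatase deletions.
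4. Quantify polymer in all four strains. A rise with the dead kinase and a fall without phosphatase indicate inhibition, and the opposite indicates stimulation. The double should match the dead kinase.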